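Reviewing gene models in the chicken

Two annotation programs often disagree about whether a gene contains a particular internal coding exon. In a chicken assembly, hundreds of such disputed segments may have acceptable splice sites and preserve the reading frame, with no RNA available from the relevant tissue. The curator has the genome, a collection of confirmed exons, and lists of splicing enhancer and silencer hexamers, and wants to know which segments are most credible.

Credibility rises when a segment has more enhancers and fewer silencers than its bordering introns. Pseudo-exons seldom stand apart, however favorable their own density looks.

Measure fractional motif coverage in the segment (De), ignoring 3 nucleotides per end, and across 100 nucleotides from each intron (Di), bypassing the 20 before and 6 after. Evaluate (De − Di) / max(De, Di) per list, treating no coverage as zero. Positive enhancer and negative silencer results favor retention. Because the evidence is human, first confirm that the scores separate known chicken exons from pseudo-exons.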